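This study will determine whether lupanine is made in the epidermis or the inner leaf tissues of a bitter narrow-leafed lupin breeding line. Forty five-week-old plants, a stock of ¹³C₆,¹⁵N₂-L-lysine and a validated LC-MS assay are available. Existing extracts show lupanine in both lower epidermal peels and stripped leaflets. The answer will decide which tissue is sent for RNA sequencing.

Comparing separately incubated tissues could wrongly exclude the epidermis, which loses nearly all its alkaloids within hours in medium. We will therefore feed whole detached leaves 5 mM labeled lysine through the petiole, peeling and freezing only at harvest. Three leaves each will be taken at 0, 6, 10, 18 and 24 hours.

The candidate source should lead in labeled lupanine and in 100 × labeled / (labeled + unlabeled). Labeled lysine measurements will test for unequal delivery. Since feeding cannot exclude rapid import, lysine decarboxylase expression in fresh tissues must support the assignment.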